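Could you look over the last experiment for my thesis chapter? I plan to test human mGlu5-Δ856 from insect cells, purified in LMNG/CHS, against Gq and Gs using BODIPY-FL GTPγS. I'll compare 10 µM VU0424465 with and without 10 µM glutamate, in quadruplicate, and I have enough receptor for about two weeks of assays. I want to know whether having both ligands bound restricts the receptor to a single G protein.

A quick reading of that experiment would tell you, wrongly, that the two ligands make the receptor incapable of activating Gs. In LMNG/CHS, VU0424465 activates both G proteins, and adding glutamate strengthens Gq while abolishing Gs. Put the receptor in bicelles and the pair activates Gs too. Quadruplicates would only make the detergent result more precise.

Spend your receptor on a matched comparison. Keep half in detergent and move half into 12% DMPC:CHAPSO bicelles at 2.8:1. For each half, assay Gq and Gs with vehicle, glutamate, VU0424465 and both ligands, and add a bicelle blank without receptor. Use 20 nM receptor with 100 nM each of heterotrimer and BODIPY-FL GTPγS, recording for 10 minutes at 15 °C.

Recovering Gs answers your question about restriction, although the pair might still lean toward Gq. To assess that, divide the Gs response by the Gq response in bicelles, and compare the pair with VU0424465 alone. Make that comparison the chapter's main figure, and describe the missing Gs signal as a result in LMNG/CHS.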